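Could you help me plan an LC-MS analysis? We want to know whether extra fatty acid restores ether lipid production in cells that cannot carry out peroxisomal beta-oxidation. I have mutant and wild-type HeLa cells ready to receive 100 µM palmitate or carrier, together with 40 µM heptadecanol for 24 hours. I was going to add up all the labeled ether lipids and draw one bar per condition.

Draw separate panels for phosphatidylethanolamine (PE) and phosphatidylcholine (PC). Expect palmitate to restore the mutant's ether PE nearly completely, leave its ether PC unchanged, and markedly reduce wild-type ether PC labeling. A total would dilute the fold recovery while lowering your benchmark.

Add heptadecanol-free partners for every condition. Calculate (marker area / class standard area) × standard amount / mg protein, then subtract each partner's value. Judge rescue by the mutant's rise in PE(O-39:7), comparing its level with both wild-type groups. Keep PC(O-37:4) secondary. This pattern rests on one HeLa dose and time, so recheck both classes if conditions change.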